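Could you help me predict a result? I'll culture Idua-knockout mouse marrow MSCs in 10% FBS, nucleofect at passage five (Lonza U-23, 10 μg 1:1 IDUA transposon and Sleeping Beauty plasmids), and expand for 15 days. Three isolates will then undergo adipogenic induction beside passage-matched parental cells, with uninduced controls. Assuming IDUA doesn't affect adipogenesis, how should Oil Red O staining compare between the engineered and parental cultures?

Oil Red O staining should be broadly similar in the engineered and parental cultures. Both should develop cells filled with red lipid droplets after induction, while the uninduced controls should show little staining.

The main thing to consider is whether the engineering itself could reduce adipogenic capacity. Nucleofection with 10 μg of plasmid can kill a substantial fraction of the cells and stress the survivors, but the acute effects largely pass within days, and you are allowing 15 days of growth. Sleeping Beauty inserts at many different sites, so an insertion that disrupts adipogenesis in one cell will have a negligible effect on a pooled culture. Transposase expression also fades as its plasmid is diluted out. For a large difference to appear, the survivors would have to become senescent or be dominated by a few poorly differentiating clones. With reasonable recovery and no cloning step, neither is the likely outcome. The engineered cells may undergo a few extra doublings to replace those lost, but passage matching accounts for most of the effect of time in culture.

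Mouse marrow MSC isolates vary considerably in how readily they form fat, so differences among your three isolates may well exceed those within each pair. Induce the cultures at the same confluence, and compare each engineered culture with its own parent, using either the percentage of droplet-containing cells or extracted dye normalised to cell number.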